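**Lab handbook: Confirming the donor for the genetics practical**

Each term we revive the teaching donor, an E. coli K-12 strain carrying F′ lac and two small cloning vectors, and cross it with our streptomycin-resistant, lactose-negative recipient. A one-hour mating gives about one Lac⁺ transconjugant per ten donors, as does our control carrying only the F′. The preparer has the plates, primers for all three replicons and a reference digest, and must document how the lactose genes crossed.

Use the usual single recipient. A donor with several plasmids needs more investigation when its marker crosses at roughly 10^-7 per donor or less. Selection can then pick up unusual fusions or transpositions, and the recipient may influence which are seen. That situation warrants several recipient lineages and a second mating of each product from a common host. Our F′ crosses about a million times more often and does so without the other plasmids, so routine confirmation is enough.

1. **Inspect the parent-only plates.** Neither parent should grow on minimal lactose medium with streptomycin. Growth would mean that the counts could include mutants, contaminants or surviving donors.

2. **Calculate transconjugants per donor for each culture.** Use about four independent cultures, so that one poor revival does not set the result. Agreement with the F′-only control shows that the vectors are not needed.

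3. **Purify 20–30 colonies from across the matings.** Restreaking removes donor cells that would otherwise contribute misleading PCR bands.

4. **Test for the lactose genes and all three replicons.** The genes should accompany the F replicon. An occasional vector may travel too, which does not change the explanation for the bulk of transfer.

5. **Digest plasmid DNA from a few representatives.** A match with the reference confirms that the F′ arrived without a gross change, which PCR alone cannot show.

6. **Record self-transfer of F′ lac and release the donor.** Extra recipients, re-mating and helper tests are unnecessary, because the control already shows efficient movement of the plasmid by itself.

7. **Log the frequency for next term.** This makes any later collapse easy to spot. Evidence that recipients skew rare products is limited, and laboratories have had differing results. If a future donor transfers only rarely, check for yourself by crossing it with two or three lineages side by side.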